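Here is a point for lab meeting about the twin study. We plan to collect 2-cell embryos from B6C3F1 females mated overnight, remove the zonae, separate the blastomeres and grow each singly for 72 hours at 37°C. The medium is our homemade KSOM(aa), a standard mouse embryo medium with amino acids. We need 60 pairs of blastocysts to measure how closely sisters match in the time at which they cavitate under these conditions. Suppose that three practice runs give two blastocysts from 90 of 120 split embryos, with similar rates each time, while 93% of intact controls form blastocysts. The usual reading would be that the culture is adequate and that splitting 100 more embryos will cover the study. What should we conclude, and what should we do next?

Ninety pairs from 120 embryos is 75%, so another 100 should give about 75 pairs. The binomial standard deviation is a little over four pairs, or about six once I allow for uncertainty in the practice rate. Sixty is comfortably below that expectation. Embryos from one female or one run are not fully independent, but three similar runs give me no sign of large swings.

Could I get those numbers from a culture that is actually inadequate? Intact embryos can tolerate conditions that isolated, zona-free blastomeres cannot, so the 93% alone would not vouch for our homemade medium. But the practice runs tested the split embryos themselves, through the same handling and the same 72 hours. If each half did as well as an intact embryo, independently of its sister, I would expect about 86% complete pairs. Getting 75% implies roughly 87% success per half on that assumption, a modest cost for splitting.

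A half embryo can cavitate with very few inner cells, so a good blastocyst count could conceal poor developmental potential. That would matter if we were claiming that both twins could make pups. We are measuring when the cavity appears, and the practice endpoint already requires that event.

What about a misleading resemblance between sisters? Overnight mating leaves fertilisation time uncertain, and sisters share that time, which could inflate a correlation across pairs. It does not shift the interval between two sisters, though, and we are describing how closely they match without assigning a cause. Leaving out pairs in which one half fails restricts the result to pairs that both form blastocysts, which is the population we set out to study. Our medium might also alter timing relative to the oviduct, but the question is explicitly about these conditions.

I find nothing here that overturns the ordinary reading, and I think it very likely that we will reach our target. At lab meeting I will say that the culture is adequate for this purpose, and that we should split the next 100 embryos with the protocol unchanged.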